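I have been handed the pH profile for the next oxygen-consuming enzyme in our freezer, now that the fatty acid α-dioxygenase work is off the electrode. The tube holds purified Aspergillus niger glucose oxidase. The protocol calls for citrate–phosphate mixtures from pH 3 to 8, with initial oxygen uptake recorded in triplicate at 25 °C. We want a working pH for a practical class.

Could the mixture itself shape this curve? With a purified α-dioxygenase it could, since those enzymes can lose much of their activity in phosphate and some sulfonate buffers. There I would use acetate, Tris and glycine separately and compare buffers at equal pH. But this tube holds glucose oxidase, an unrelated flavoenzyme that works well in phosphate and citrate–phosphate. I will follow the protocol as written, check each pH at 25 °C, subtract the enzyme-free drift and plot the initial rates. The class can work near the top of that curve.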